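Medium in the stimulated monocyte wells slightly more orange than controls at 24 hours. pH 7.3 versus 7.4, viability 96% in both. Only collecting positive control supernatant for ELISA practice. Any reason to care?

No. Activated monocytes increase glycolysis and release more lactate, so a drop of 0.1 pH unit with 96% viability is expected and won't affect your ELISA. Go ahead and collect.

1. Spin the supernatant at 300 to 500 g for five minutes and transfer it without disturbing the pellet.
2. Freeze single-use aliquots at −80 °C, including some control supernatant as your negative.
3. Run it neat, 1:10 and 1:100 the first time, since stimulated monocytes often exceed the top standard. Add 1:1,000 if you're measuring IL-6 or IL-8.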